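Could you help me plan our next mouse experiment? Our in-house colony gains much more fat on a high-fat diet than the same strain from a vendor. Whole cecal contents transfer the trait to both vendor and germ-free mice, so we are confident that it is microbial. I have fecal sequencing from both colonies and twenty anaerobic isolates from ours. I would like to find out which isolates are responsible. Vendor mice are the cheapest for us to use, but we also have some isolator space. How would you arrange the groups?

Run the screen in your own colony, after abolishing the trait with an antibiotic. Your transfers supplied an entire community, so they do not show that either recipient will respond to one isolate. A driver may need partners absent from both vendor and germ-free mice. In your treated mice, those partners may survive or regrow.

1. Pilot antibiotics, starting with vancomycin at 0.25 g/L in drinking water for two weeks. Look for loss of the trait, and sequence feces to confirm that candidates fall while part of the community remains. A drug that removes partners could hide a driver.

2. Check that the excess fat gain stays suppressed after withdrawal for the full feeding period.

3. Stop the drug and gavage one isolate per group daily for eight days. Each day, pellet 10 mL of a 48-hour anaerobic culture, resuspend it in 1 mL of saline, and give 200 µL per mouse. Then start the diet.

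4. Take all controls from your colony. Untreated mice given saline define the full trait, and treated mice given saline define the baseline. Give other treated mice an unrelated commensal to test specificity, or all twenty isolates to check that the collection can restore the trait.

5. Compare each group with the baseline and calculate the fraction restored as (isolate − baseline) / (untreated − baseline). Sequence feces too, since effective isolates may shift the community toward its untreated state. Close relatives need not behave alike.

6. Only then try hits in vendor and germ-free mice. Failure there suggests dependence on context and leaves the hit standing.

Support for this design is limited to one trait and does not cleanly separate missing partners from poor engraftment, so measure colonization. If no antibiotic durably suppresses your trait, test pools and leave-one-out mixtures in vendor mice, and regard single-isolate negatives as inconclusive.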